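Can a working enzyme score zero? Domains that activate amino acids are often assayed by isotope exchange, which labels ATP only when the reaction runs in reverse. An active domain can give nothing, probably because it hardly reverses. Whenever an assay needs an additional step, a blank may mean only that this step failed.

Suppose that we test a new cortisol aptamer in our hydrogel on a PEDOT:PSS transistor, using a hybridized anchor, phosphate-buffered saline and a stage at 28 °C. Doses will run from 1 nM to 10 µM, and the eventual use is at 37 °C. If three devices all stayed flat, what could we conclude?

Our additional step, the counterpart of reversal, is probably a shape change in the DNA, since cortisol has no charge to contribute. Flat traces would establish only silence at 28 °C, and recording "does not bind" could waste a good sequence. Temperature can remove or invert this signal while binding continues, so, unlike the enzyme, the aptamer may be rescued within the same assay.

1. Repeat at 18, 21, 25, 30, 35 and 37 °C, in triplicate with a nonbinding strand.
2. Retain reproducible dose responses in either direction.
3. Use titration calorimetry before making any claim about binding by a silent sequence.
4. Determine sign and calibration at 37 °C in the intended medium.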